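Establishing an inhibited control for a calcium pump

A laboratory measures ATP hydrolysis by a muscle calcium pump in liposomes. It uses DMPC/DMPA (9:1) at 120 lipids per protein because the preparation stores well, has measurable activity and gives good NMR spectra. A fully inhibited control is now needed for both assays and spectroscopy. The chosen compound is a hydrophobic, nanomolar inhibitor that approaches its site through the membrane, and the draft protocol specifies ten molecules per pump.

The dose cannot be chosen independently of the lipids. A bilayer that supports turnover may still mask inhibition, possibly by admitting the compound poorly. In DMPC/DMPA the requirement can be around thirty times that in a native-like mixture, so provisionally expect the draft protocol to leave activity near the control level. The evidence is narrow, and the shift for this pump must be measured.

1. Prepare a second reconstitution in native-like lipids, also at 120 lipids per protein. This is the most important step. For a sarcoplasmic reticulum pump, start with a mixture rich in unsaturated phosphatidylcholine with some phosphatidylethanolamine.

2. Titrate both preparations from one to at least 300 inhibitors per pump. A series ending at 100 may miss the response. Hold preincubation constant, initially at one hour at room temperature, and normalize each preparation to its own solvent control.

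3. Calculate the upper limit on the inhibitor's membrane mole fraction as R/(R + L), where R and L are moles of inhibitor and lipid per mole of pump. Here a tenfold excess gives about 8%, and a 300-fold excess gives about 71%. Activity lost at the latter loading may reflect aggregation or membrane damage, which makes changing lipids the better remedy.

4. If sensitivity differs, hydrate protein-free vesicles of each composition with heavy water, including about one inhibitor per five lipids. Collect proton magic-angle-spinning NOESY spectra with mixing times from 50 to 400 ms. Weaker cross peaks between inhibitor and acyl chains favor poorer penetration without proving it, since mobility also influences intensity. The comparison cannot separate the effects of headgroup, chain length and saturation.

5. Write the mixture that allows low-dose inhibition, and its verified ratio, into the protocol. Confirm that basal activity and the spectral fingerprint are preserved, and acquire a new inhibitor-free spectrum because individual signals can move with lipid composition. Matching fingerprints alone never establish matching drug sensitivity.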